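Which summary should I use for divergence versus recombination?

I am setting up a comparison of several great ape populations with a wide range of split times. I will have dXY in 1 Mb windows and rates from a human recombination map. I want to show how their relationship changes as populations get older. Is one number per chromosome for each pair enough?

Compute two covariances per pair, one from all windows and one from those between a quarter and three quarters of the way along. Plot each against split time. Correlations get noisier for recent splits, so don't rely on them alone.

You might expect the trimmed plot to be a flatter copy. On one ape chromosome at least, it points the opposite way: positive and climbing with the ends, negative and dropping without them. The ends are high in both recombination and divergence, and they swamp the rest.

Different groups get different answers on this, so test each of your chromosomes. Draw genomic blocks with replacement, use that draw for every pair, refit both slopes, and repeat to build intervals. Ordinary regression errors won't do, because pairs share branches and windows. Also shift the cutoff once or twice, still leaving the ends out.

Write "reversal" only if the full interval is above zero and the interior one stays below. Write "inconclusive" if either crosses zero. Whichever you get, publish the two slopes together.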